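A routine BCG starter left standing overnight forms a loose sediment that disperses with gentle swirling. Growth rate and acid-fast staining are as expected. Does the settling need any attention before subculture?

No, that is normal. BCG is nonmotile and tends to aggregate, so it settles when left standing, even with detergent in the medium. A loose sediment that swirls back into suspension, with the expected growth and staining, is what a healthy starter looks like.

Just swirl it evenly immediately before reading the OD and again before taking the inoculum, so that both samples are representative, then subculture as usual.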